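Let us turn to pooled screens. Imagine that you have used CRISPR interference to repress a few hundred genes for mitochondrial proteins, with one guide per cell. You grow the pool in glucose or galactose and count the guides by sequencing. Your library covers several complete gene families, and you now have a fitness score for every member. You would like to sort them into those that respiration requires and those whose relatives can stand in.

Ask yourselves what score a gene gets if it was never switched on. It looks neutral, just like a gene with an excellent backup. Meanwhile, repressing its relative leaves the cell short of two members, so that relative may look irreplaceable. Extra guides will not help, because they all enter the same background.

The example to remember is FASTKD2, which can be undetectable in ordinary HAP1 cells. Other laboratories appear to find it there, and nobody knows how common either state is. You must examine the cells you actually screened.

Before labeling a family, take your starting population and assay each member's RNA by RT-PCR and its protein by immunoblot. Put an expressing line in the next lane, such as 143B for FASTKD2. Mark silent genes as untested, and study them and their relatives in cells that make both.

Next, build individual knockdown lines and blot the whole family again. Depleting one protein can drag a second down or drive it up, and guide counts will show you neither change.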